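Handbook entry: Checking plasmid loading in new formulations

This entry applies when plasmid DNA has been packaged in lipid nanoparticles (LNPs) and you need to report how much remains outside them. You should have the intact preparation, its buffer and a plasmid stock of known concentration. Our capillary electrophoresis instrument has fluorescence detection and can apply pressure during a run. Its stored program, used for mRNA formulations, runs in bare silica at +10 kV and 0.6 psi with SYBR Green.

For plasmid, suppress electroosmotic flow and reverse the polarity. The stored program resolves free mRNA, but DNA-loaded particles also stain and travel with free plasmid under those conditions. Integrating the shared peak overstates free DNA, while the lack of a separate peak can be mistaken for complete encapsulation.

1. Rinse a 50 µm silica capillary (40 cm total, 30 cm to the detector) with dynamic neutral coating solution for one minute, instead of NaOH. This suppresses electroosmotic flow.
2. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green. Add 10% by volume of 1:100 dye to the intact sample to make its DNA visible.
3. Inject at 1 psi for 10 seconds, then **apply −10 kV with 0.6 psi forward pressure**. This is the decisive change, because it brings free DNA out ahead of the particles.
4. Excite at 488 nm and detect at 520 nm. Expect free DNA around 2–3 minutes and LNPs around 4–7.5 minutes. Adjust the voltage-to-pressure ratio if they crowd together.
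5. Spike an intact aliquot with plasmid. Proportional growth of the early peak supports its identity.
6. Treat another aliquot with 10–50% propanol for ten minutes at room temperature before staining. Signal should move into the early peak. Use a level where release plateaus to measure total DNA. Avoid Triton, whose micelles might disturb staining.
7. Calibrate intact and disrupted aliquots against matrix-matched plasmid standards and correct for dilution. Calculate percent free = 100 × free concentration / total concentration. Area percentages exaggerate the free fraction because enclosed DNA fluoresces less.

The evidence is limited to plasmid of about 3 kb in a narrow range of formulations, so check recovery, linearity and detection limits with your material. The early peak may include DNA–lipid complexes outside the particles. Keep normal polarity for batch and ageing comparisons, since it resolves particle subpopulations better.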